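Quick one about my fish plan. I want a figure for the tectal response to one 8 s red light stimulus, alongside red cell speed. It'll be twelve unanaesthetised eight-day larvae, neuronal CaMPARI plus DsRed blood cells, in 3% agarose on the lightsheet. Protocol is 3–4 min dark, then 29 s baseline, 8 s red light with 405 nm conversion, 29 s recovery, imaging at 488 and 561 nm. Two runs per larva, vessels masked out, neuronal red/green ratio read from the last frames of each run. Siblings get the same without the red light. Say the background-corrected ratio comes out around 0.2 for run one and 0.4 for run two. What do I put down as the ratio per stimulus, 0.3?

Averaging would work if each run started from zero, but CaMPARI's conversion from green to red is irreversible. The red protein made in run one stays there until it is turned over, which takes far longer than the gap between runs in one session. Your 0.2 therefore reflects one stimulus and your 0.4 reflects two. The second run added about 0.2, just like the first, and averaging the readings counts the first exposure twice.

The ratio isn't strictly linear, since conversion also uses up green protein, and imaging can bleach the two channels differently. That makes run one your cleanest measurement of a single stimulus, with the increase in run two serving as a rough check.

Some of that signal will also appear without red light, because the 405 nm pulse converts protein during spontaneous activity and any activity evoked by the lasers. Your siblings measure exactly that, so compare their first run with the stimulated larvae's first run, treating each larva as one replicate. Red cell speed has no such permanent memory, so you can average it across runs provided it has returned to baseline between them.

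Put down about 0.2 per stimulus, not 0.3, and subtract the siblings' run-one ratio from that to get the part attributable to the red light.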